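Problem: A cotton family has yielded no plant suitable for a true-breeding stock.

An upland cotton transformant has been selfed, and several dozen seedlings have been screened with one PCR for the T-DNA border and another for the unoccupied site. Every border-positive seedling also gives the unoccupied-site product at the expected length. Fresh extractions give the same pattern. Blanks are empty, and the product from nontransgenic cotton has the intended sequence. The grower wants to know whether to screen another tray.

What a primer pair amplifies depends on which templates are competing for it. Upland cotton has A and D subgenomes. An intact target can dominate the reaction, but when T-DNA interrupts both alleles, the other subgenome may yield a band of the same length. Homozygotes then resemble hemizygotes, although every control looks right.

Test: Hold off on another tray. Sequence the unoccupied-site band from the border-positive seedlings. At positions where A and D differ, compare it with both references and the cotton DNA in the border product.

If a read consistently matches the other subgenome, that seedling is probably homozygous. Make new primers whose 3' ends discriminate more strongly, lengthening the amplicon if necessary. Accept them when that seedling loses its band and hemizygous siblings retain theirs. Keep its DNA as a negative control.

If all reads match the target, question the insertion. A third of carriers should be homozygous, and finding none among twelve or more has a probability below 1%. Try amplifying both borders, and switch events if possible. A lethal deletion or rearrangement could be responsible, but this remains unproven.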